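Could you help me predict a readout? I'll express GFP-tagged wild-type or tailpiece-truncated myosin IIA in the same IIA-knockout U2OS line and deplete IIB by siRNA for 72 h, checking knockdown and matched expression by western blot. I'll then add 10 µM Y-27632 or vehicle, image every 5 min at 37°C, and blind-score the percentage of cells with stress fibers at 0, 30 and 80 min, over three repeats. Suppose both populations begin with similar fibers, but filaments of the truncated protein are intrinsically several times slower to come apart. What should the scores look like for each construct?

Let's draw the chain first. Y-27632 inhibits ROCK, phosphatase removes phosphate from the regulatory light chain, and myosin loses activity and leaves the fibers. With endogenous IIA absent and IIB depleted, our construct supplies most of the myosin, so its disassembly rate should influence how long fibers remain visible.

We are assuming that the drug's effect cancels between constructs. Could the truncated cells simply keep more light-chain phosphorylation? To mimic a severalfold delay, they would need much weaker inhibition or much slower dephosphorylation. But we have the same parental line, matched expression and a standard effective dose, and the deletion is at the opposite end of the molecule from the light chain. Neither drug entry nor ROCK binding should change. MLCK can sustain some peripheral fibers, but it is present in both populations. A large difference is therefore unlikely, and a phospho-light-chain blot would be supporting evidence only.

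Next, does our score preserve a difference in rate? Each cell counts as positive until its fibers fall below a visible threshold, so both populations could eventually reach the floor. As a rough illustration, if wild-type cells cross that threshold at 15 to 20 minutes and mutants take three or four times longer, mutants cross at 45 to 80 minutes. Our 30-minute point falls between them, and the five-minute frames cover us if both run faster.

So we expect similarly high scores at time zero, staying high in vehicle. With drug, wild type should fall steeply by 30 minutes and be near the floor at 80. The truncated construct should remain clearly higher at 30 minutes, probably with most cells still positive, then decline by 80 minutes with some cells retaining fibers. The exact percentages depend on our threshold, but the signature is delayed fiber loss in the mutant, probably clearest at 30 minutes.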